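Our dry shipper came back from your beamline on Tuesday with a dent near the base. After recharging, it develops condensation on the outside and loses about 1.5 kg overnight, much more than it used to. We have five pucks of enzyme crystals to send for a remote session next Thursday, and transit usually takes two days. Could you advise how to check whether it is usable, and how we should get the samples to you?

Please don't use that shipper. Condensation and losing 1.5 kg overnight strongly suggest the dent has compromised the vacuum, and it could warm up in transit. To confirm, recharge it without samples, pour off free liquid and compare its 24-hour weight loss with the specification, typically 0.1 to 0.3 kg.

- Keep the pucks in your storage dewar and borrow a shipper from a neighbouring lab, or ask our user office today whether a loan is possible.
- Charge the replacement overnight and run the same weight test.
- Drain it and dispatch by Monday, sending us the tracking number and puck IDs.

If none is available, share another group's shipment or ask to reschedule. Photograph the dent and packaging now, as carrier claim deadlines are short.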